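A test built around one version of its target can treat other versions as though they weren't there. In the cattle bacterium Mycoplasma bovirhinis, primers based on the reference strain skip a divergent copy of an antibiotic's target gene. Mutations confined to that copy go unread, and isolates seem more susceptible than they are.

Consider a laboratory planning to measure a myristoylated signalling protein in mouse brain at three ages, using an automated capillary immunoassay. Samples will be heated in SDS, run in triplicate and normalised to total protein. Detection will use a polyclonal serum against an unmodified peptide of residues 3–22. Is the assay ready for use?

Here too, a total depends on a probe designed from just one version, and whatever it cannot recognise is omitted. The peptide is the counterpart of the reference strain, and myristoylated protein that of the skipped gene. Levels could read low, and an apparent age trend might follow only the unmodified minority.

On denaturing western blots, such a serum can virtually ignore myristoylated protein, even though the modified glycine precedes the peptide. The evidence is one antiserum, and capillaries lack the blotting membrane that may contribute, so the risk needs testing first. The laboratory should make protein with and without N-myristoyltransferase, verify the added 210 Da, and run dilutions with the serum and an antibody to a distant site. Unless both forms give similar signal ratios, it should use the distant antibody.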